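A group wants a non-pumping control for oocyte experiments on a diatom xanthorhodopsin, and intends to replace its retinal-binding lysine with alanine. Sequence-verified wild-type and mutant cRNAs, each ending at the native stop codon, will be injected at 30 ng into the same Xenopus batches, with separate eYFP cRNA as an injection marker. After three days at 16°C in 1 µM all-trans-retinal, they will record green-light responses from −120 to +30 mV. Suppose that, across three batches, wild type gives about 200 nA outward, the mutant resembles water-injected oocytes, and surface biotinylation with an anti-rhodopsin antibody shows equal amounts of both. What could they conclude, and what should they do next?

Once injected, both cRNAs are translated for three days while retinal enters from the bath. Wild-type opsin binds it through a Schiff base at the lysine, and the protonated linkage gives the pigment its visible absorption and drives transport. The mutant has no amino group at that position. Retinal might lodge in its pocket, but it cannot form the normal linkage, so green light should start no pumping cycle.

The main danger comes earlier in that journey, because an opsin without its chromophore may fold poorly, be degraded or stay in the endoplasmic reticulum. A silent oocyte would then be just an oocyte lacking surface protein. The eYFP could not exclude this, since it reports only successful injection and translation. Equal surface biotinylation does address it. The substituted lysine is buried in the membrane, so its loss is unlikely to alter labelling much, and the antibody detects the rhodopsin itself. With native stop codons and a separate marker, there is also no fusion partner to disturb trafficking.

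On the rig, the light could heat the cell, excite free retinal or produce an electrode artefact. The mutant oocytes experience the same illumination and retinal, however, and show nothing beyond the water-injected background. Poor oocytes or inactive retinal cannot explain their silence when wild-type siblings give about 200 nA in three batches. Nor is it likely that the mutant was merely recorded at a reversal potential, given a sweep of 150 mV.

They could therefore conclude that the lysine is required for detectable green-light-driven current under these conditions, and that the loss is not explained by reduced surface abundance. This fits the expected failure to form the chromophore. It does not establish that the mutant folds identically or identify the transported ion, but neither claim is needed for a control whose job is to be present in the membrane without pumping.

Their next step should be to adopt the alanine mutant as the non-pumping control and get on with the planned experiments.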